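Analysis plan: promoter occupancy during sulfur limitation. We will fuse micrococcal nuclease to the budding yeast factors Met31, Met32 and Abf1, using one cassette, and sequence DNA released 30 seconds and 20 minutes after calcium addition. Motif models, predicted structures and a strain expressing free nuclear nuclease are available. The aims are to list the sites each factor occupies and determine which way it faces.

Fragment ends arise wherever the tethered enzyme can touch DNA, so they reflect fusion geometry as well as binding. An eight-residue tether need not narrow the pattern and can erase it, probably when the tagged end lies far from DNA. All fusions will therefore carry about 33 linker residues, including 3×FLAG, and we will pursue directionality by tagging the DNA-proximal terminus. Because support for this length is limited, any alternative will be run alongside it.

Sites and orientation will come from the 30-second libraries. Counts will be multiplied by genome size over mapped fragments, and equally scaled free-nuclease signal will be subtracted. After confirming enrichment at known targets, we will average ends per base in strand-aligned 100 bp windows at strong motifs (p < 0.001). A dominant flank will indicate orientation, whereas symmetry will be reported as inconclusive.

Poor-motif peaks appearing at 20 minutes will require independent validation, since they could be incidental cuts near occupied sites. We will compare their DNA shape and distance to strong sites with those of identically searched and aligned random positions.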